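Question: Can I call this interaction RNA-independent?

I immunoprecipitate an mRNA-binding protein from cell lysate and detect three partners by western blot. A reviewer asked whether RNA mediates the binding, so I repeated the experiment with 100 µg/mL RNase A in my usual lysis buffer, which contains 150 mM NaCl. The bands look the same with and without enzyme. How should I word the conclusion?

Best answer: Writing "RNA-independent" now could mislabel partners that are bridged by RNA. Some messenger ribonucleoprotein particles withstand that dose at 150 mM NaCl, apparently because tight packing shields their RNA. Repeat the digestion itself at 150, 450 and 600 mM, with a no-RNase tube at each concentration. Divide each digested partner/bait ratio by its matched control ratio. A value near one that drops at high salt indicates a protected RNA bridge, whereas loss from salt alone tells you nothing about RNA. Nobody has established how common this protection is, so test all three partners.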